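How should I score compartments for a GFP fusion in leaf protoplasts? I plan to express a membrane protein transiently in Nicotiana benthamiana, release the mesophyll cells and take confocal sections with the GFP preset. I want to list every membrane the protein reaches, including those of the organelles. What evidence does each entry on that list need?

Best answer: Test any doubtful green outline around a chloroplast by fluorescence lifetime imaging before listing the envelope. In these protoplasts, the chloroplast's own fluorescence can form a convincing rim at ordinary GFP settings. Neither the ring shape nor the fact that chlorophyll emits red makes it GFP, and higher resolution does not remove it.

Measure the lifetime of unmistakable GFP, such as a labeled plasma membrane, and look for that component in the rim. If it is missing, write "no detectable envelope GFP," which allows for traces below detection.

If you have no lifetime hardware, prepare GFP-free cells with the same treatment, including any Agrobacterium infiltration, since stress can alter autofluorescence. Image many cells from two preparations at identical settings. Absent or far dimmer control rims mean that your preset is adequate. Similar rims mean that those images cannot support the claim.

List the envelope only if the rim carries GFP's lifetime or clearly exceeds that background, and markers place it on the envelope itself. Score bright signal far from chloroplasts as usual.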